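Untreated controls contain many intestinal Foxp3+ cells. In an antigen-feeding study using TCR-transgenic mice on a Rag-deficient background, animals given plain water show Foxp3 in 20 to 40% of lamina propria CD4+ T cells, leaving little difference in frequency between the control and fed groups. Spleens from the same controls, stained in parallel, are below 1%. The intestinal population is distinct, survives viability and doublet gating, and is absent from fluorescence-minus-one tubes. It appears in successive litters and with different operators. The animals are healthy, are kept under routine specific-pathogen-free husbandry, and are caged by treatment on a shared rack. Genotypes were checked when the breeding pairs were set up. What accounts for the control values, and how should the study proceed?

The likeliest explanation is that the controls are already encountering antigen in the gut, where TGF-beta and retinoic acid favour Treg induction. Your staining controls and nearly negative spleens argue against an artefact or a systemic source. Consider these causes in order:

1. A microbial or unrelated food antigen cross-reacts with the TCR. Rag-deficient DO11.10 mice on ordinary chow can exceed wild-type Treg frequencies in the gut despite having no thymic Tregs. This may not hold for every receptor or facility, so check yours as below. Suspect microbes if the cells persist on an amino acid diet, and test with three to four weeks of broad-spectrum antibiotics.
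2. The diet contains the antigen. Check chow, breeder feed, treats and gels for the source protein (egg, if this is an ovalbumin system), and ask about shared milling lines. Test extracts by ELISA, remembering that heat-processed protein can escape detection yet still stimulate T cells. The fix is a purified diet free of that protein.
3. Antigen is carrying over from fed cages. Reused bottles, gavage needles and gloves are likelier routes than the rack itself. Dedicate equipment, weigh antigen elsewhere and handle controls first.
4. A breeding error has restored Rag function, allowing endogenous TCRs. The spleens make this unlikely, but checking blood for B cells and regenotyping the experimental animals is quick.

Pause the main study and first confirm that the Foxp3+ cells bind clonotype antibody or tetramer and are absent from the thymus. Helios, neuropilin-1 and Foxp3 demethylation won't settle their origin, as induced cells can show all three. Then compare three groups of four or five mice: current chow on the shared rack, current chow with separate housing and equipment, and amino acid diet with the same separation. A fall with separation alone indicates carry-over, while a fall only with the new diet implicates food. Start these conditions with the breeders, because pups nibble chow before weaning and established Tregs can persist. Analyse small intestine and colon separately, since dietary induction favours the former and microbial induction the latter.

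Resume with offspring raised under whichever conditions minimise the background, which may never clear completely. Give both groups the same base diet and report absolute counts, as sparse CD4 populations can make percentages misleading. Test tolerance by antigen challenge, since background Tregs need not protect. If they still obscure induction, transfer about a million naive, Foxp3-negative, congenically marked transgenic cells into wild-type hosts before feeding.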